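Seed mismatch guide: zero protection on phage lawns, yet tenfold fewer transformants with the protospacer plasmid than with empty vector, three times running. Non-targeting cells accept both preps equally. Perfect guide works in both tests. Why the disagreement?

Most likely both results are right: the mismatch leaves weak interference, enough to hinder a plasmid but too slow to stop a phage. An incoming plasmid starts as about one copy and must persist for many generations, whereas a lytic phage can outrun slow cleavage within minutes. Plaque counts also hide partial effects, because a reduced burst can still make a plaque. Your controls already rule out prep quality and a generally inactive system.

These are the explanations I'd consider, in order:

1. The assays have different thresholds. Look for smaller plaques, then follow liquid infections at MOIs of about 0.001, 0.01, 0.1 and 1, with perfect and non-targeting guides alongside. Delayed lysis or lower phage yield at low MOI would confirm weak protection. Raising Cas and guide expression may make it visible on lawns.

2. The targets aren't equivalent. Sequence the protospacer, PAM and flanks in both, since a weaker PAM or an extra difference could be tolerated by the perfect guide but not the mismatched one. Modified phage DNA, as in T4, can have the same effect. Clone the exact phage region with about 50 bp on each side. If the tenfold drop disappears, sequence context explains it. If you suspect modification, try an unmodified phage variant.

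3. The mismatch is triggering primed adaptation, which applies mainly to type I systems with Cas1 and Cas2 present. Newly acquired spacers could then clear the plasmid. PCR across the leader end of the array after growth with the plasmid but without selection, and repeat without Cas1 if it has expanded.

I'd start with the liquid infections and send the sequencing the same day. If those are inconclusive, grow several surviving transformants without selection for the target plasmid for about 20 generations and measure retention against non-targeting cells. Continued loss supports slow interference, while stable survivors are probably escape mutants worth sequencing.

For now, report partial plasmid interference with no detectable reduction in plaquing.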